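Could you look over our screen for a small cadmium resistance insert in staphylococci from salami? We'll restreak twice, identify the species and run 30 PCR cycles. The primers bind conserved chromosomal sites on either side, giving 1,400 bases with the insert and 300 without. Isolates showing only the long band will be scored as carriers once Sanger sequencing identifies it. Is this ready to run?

Your sequencing depends on your PCR, so I asked whether one fault could deceive both. In many screens it can. Trace template may stay detectable through five restreaks and give a flawless sequence, which is why a band from primers inside a gene needs qPCR or genome evidence before it means carriage.

That deception requires the noncarrier's own DNA to stay silent, leaving the trace to amplify unopposed. Your primers flank the site, so a noncarrier's chromosome gives its own product. Being shorter and vastly more abundant than any stray insert, it would dominate the reaction, and the isolate would fail your scoring rule.

The plan is ready. Run it as written, and score isolates with a lone, sequence-confirmed long band as carriers.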